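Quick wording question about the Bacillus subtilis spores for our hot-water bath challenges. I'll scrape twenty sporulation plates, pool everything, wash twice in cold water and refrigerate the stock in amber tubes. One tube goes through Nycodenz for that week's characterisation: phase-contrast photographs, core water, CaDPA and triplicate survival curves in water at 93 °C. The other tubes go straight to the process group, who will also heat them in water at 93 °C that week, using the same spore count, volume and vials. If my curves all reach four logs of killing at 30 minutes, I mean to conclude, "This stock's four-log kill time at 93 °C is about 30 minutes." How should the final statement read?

The survival curves will describe spores recovered from Nycodenz, whereas the proposed sentence describes a stock that has only been washed in water. The wording depends on whether anything besides the stock's own resistance could produce the 30-minute result.

Sampling is an unlikely explanation, because pooling twenty plates before dispensing spreads plate differences across all tubes. Storage age is matched by testing in the same week. Heating lag and spore loading should also be comparable, given the same temperature, medium, count, volume and vials. Agreement among triplicates would show repeatability, although all three share the purification step.

That step remains a real difference. Two water washes remove much soluble material, but vegetative remnants, germinated spores and aggregates can pellet along with dormant spores. Nycodenz is used precisely to change that mixture. In the washed stock, any viable heat-sensitive cells would contribute to an unheated starting count and die early, shortening the apparent kill time. Clumps could lengthen it, since a clump yields a colony until its last spore dies. At one survivor in ten thousand, even a small aggregated fraction could matter.

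The two preparations may behave alike if the harvest is already clean and well dispersed. However, the photographs, core water and CaDPA all come from the purified tube, so none establishes that. The process group could therefore take the sentence as a measurement of their material when it is an extrapolation.

If the curves come out as expected, the statement should read: "Nycodenz-purified spores from this stock showed a four-log reduction after about 30 minutes in water at 93 °C (triplicate curves, one purified aliquot). The water-washed stock supplied to the process group was not tested, and its kill time may differ." The purified result would be well supported, while a difference in the washed stock is a plausible but unproven risk.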